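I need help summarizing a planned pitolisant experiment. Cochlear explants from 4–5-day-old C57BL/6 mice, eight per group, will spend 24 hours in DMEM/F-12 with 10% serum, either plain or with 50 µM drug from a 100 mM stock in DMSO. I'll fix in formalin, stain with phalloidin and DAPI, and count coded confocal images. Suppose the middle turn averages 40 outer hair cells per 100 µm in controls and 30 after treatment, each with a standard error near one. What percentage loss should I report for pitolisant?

The treated explants receive DMSO as well as pitolisant, while the controls receive neither, so the solvent's possible contribution needs sizing. Diluting 100 mM to 50 µM is a 2,000-fold dilution, leaving 0.05% DMSO. Hair cell damage in explants is generally a concern at roughly 0.5 to 1% and above, at least ten times higher. It is very unlikely that 0.05% for 24 hours would remove an appreciable share of the cells. A matched vehicle control would be tidier, but should not change the estimate.

The control density is also sensible, since three rows of cells spaced about 7.5 µm apart give 40 per 100 µm. The reduction is then (40 − 30)/40, or 25%. Propagating both standard errors gives about 3 percentage points, assuming that the eight explants per group are independent.

The figure to report is a 25% loss of middle-turn outer hair cells after 24 hours in 50 µM pitolisant, relative to untreated controls, with an approximate 95% confidence interval of 18 to 32%. The methods should state that the drug medium contained 0.05% DMSO.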